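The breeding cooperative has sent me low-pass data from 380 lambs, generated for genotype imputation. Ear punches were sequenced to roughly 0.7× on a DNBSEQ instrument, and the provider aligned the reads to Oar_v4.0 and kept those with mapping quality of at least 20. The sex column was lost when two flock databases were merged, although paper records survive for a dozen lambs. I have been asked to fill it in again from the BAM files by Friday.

Two X copies against one should show in the read counts, so I will use Rx, the ratio of X coverage to autosomal coverage. The decision that matters is where to draw the lines. The human rule wants a female's whole confidence interval above 0.80, but on Oar_v4.0 I should expect ewes at only about three quarters and rams around 0.4. That rule would give me a list of ram lambs and leave typical ewe lambs blank. Incomplete assembly is the suspected reason, so I cannot count on a different sequencer to avoid it, and extra reads would not help.

My steps will be these.

1. I will count filtered reads on each chromosome and divide by its length.
2. For each lamb, I will divide the X value by each of the 26 autosomal values. The mean of these ratios is Rx, and their standard deviation divided by √26 is its standard error (SE).
3. Before calling anything, I will plot all the lambs and confirm that there are two separate modes.
4. I will locate the groups by k-means with k = 2 and read the upper one as XX, even well below 1.0. Its mean should be roughly double the lower one.
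5. I will put two cutoffs in the gap, with an unassigned zone between them. My starting rule is XX if Rx − 1.96 × SE > 0.65 and XY if Rx + 1.96 × SE < 0.50, with the rest undetermined.
6. I will examine lambs outside both groups for mixed tissue or chromosomal abnormalities.

Those starting values have not been validated against recorded sex, so the paper records are a useful test, and my own plot takes priority if its gap lies elsewhere. Should only one mode appear, I will need known-sex controls to identify it, because k-means will split even a batch of one sex.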